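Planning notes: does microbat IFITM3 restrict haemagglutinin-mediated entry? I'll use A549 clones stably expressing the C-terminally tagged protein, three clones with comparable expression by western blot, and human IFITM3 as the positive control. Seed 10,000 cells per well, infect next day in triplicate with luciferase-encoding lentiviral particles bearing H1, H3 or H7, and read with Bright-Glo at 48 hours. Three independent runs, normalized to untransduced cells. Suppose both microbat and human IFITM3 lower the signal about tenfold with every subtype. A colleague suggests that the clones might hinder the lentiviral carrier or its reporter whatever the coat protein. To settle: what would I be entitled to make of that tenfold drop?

Luciferase output requires entry, reverse transcription, integration and expression, so the colleague's alternative is logically possible. Agreement among H1, H3 and H7 does not exclude it, because all three share the same core and reporter. The question is whether an effect on those shared steps could plausibly be tenfold.

IFITM3 acts in endosomal membranes, where it impedes fusion, and haemagglutinin is among its most sensitive targets. Retroviral particles bearing insensitive envelopes, such as those of Lassa virus or amphotropic murine leukaemia virus, generally transduce IFITM3-expressing cells about normally, which argues against a substantial block to the core or reporter. IFITMs can also reduce the infectivity of HIV particles made in their presence, but here the protein is in the target cells and infection is a single round. A coat-independent effect would have to remove about 90% of the signal to explain the result, whereas any such effect is likely to be modest. The bat protein could have an unusual activity, but matching the human control gives no reason to invoke one.

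Clonal differences in growth or susceptibility could also shift the signal relative to untransduced cells. However, three clones agreeing makes a clonal accident unlikely, and a tenfold shortage of cells would be obvious in the wells.

The drop can reasonably be read as showing that microbat IFITM3, expressed in A549 cells, restricts entry mediated by all three haemagglutinins, about as strongly as human IFITM3 under these conditions. Running the same core with a Lassa or amphotropic envelope would answer the colleague directly, and should show little or no reduction. The conclusion concerns overexpressed, tagged protein and does not measure the contribution of endogenous IFITM3 in bat cells.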